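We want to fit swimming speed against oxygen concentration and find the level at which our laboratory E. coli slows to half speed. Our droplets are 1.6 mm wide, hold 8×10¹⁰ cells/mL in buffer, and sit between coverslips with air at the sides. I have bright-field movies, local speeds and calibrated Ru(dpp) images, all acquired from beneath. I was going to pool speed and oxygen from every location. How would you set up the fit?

First remove the settled core from your oxygen data, locating it in bright-field separately for each frame and verifying immotility close up. At your density, oxygen penetrates roughly 300 µm, well short of the centre. Cells stranded beyond its reach sink and attenuate the dye signal, which reads as extra oxygen despite calibration with mixed suspensions. Pooling would pair zero speeds with falsely high concentrations and could push your half-speed estimate upward.

Display the core separately as inferred anoxic. Keep it out of the fit, since you used motility to identify it.

Within the motile shell, group speeds and background-corrected intensities by distance from the edge. Compute F = I/I_air, then c/c_sat = (F₀/F − 1)/(F₀ − 1), taking F₀ from the anoxic standard. If your calibration is nonlinear, invert that curve instead. Check that oxygen nears zero at the core.

Fit these pairs with and without the dense interface band, which may also scatter. If the whole slowdown falls within the last bin before the core, report only an upper bound.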